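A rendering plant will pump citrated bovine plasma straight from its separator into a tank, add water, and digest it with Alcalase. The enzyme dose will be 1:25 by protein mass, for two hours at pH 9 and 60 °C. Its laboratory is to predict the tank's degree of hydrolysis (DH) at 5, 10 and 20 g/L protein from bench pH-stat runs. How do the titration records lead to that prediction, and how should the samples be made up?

At pH 9, cleaving a peptide bond releases on average α protons, where α is the fraction of new amino groups left unprotonated. If holding the pH takes n millimoles of hydroxide, then n/α millimoles of bonds have been cut.

A volume V in litres at loading c in g/L contains cV grams of protein. With h millimoles of peptide bonds per gram, it follows that

DH (%) = 100n / (αcVh).

The value of n depends on how the plasma was prepared. Untreated plasma gives a measured DH about a third below dialysed plasma at 5 g/L, and about half below at 20 g/L. Dilution alone therefore misleads anyone seeking the highest attainable cleavage.

Here, however, the quantity wanted is DH in a tank fed directly from the separator. Whatever lowers the bench value is also present in production, and a dialysed sample would overpredict the plant's result.

So take separator plasma, measure its protein, and dilute it to each loading. Add cV/25 grams of enzyme, titrate for two hours, and use the calculated DH values as the forecast.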